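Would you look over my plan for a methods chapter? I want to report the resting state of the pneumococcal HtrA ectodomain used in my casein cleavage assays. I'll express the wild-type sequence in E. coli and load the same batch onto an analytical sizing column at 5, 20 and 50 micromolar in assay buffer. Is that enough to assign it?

Yes, that design answers your question. Trouble with this ectodomain comes when the inactive S234A mutant is used as a substitute, because it shows a hexamer peak in addition to the monomer even without added substrate. Anyone using it needs the active protein alongside to assign a resting state. Your sample already is the active wild type, so there is no substitute to validate and no reason to make one.

Follow the ordinary routine. Check on a gel that the batch is full length, and let your casein assay confirm its activity, which is normally low in vitro. Calibrate the column in assay buffer, keep the injection volume constant across your three loads, and divide each apparent mass by the mass calculated for one chain. Light scattering will resolve a value that falls awkwardly between states.

Expect a monomer, even though many familiar HtrAs are trimers. Go ahead with the three runs, and report the result as the resting state of the soluble ectodomain in that buffer and concentration range.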